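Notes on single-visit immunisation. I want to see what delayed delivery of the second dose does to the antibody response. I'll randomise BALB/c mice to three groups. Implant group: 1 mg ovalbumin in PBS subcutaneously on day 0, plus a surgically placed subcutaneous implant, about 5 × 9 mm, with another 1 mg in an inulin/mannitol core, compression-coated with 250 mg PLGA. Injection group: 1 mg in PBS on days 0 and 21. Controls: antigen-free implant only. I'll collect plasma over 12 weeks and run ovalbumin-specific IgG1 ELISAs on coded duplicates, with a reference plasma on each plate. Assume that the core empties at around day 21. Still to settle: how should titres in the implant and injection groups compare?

Both immunised groups get the same prime and a second 1 mg at about day 21, so on dose and timing alone their titres should match. But the second doses arrive in very different surroundings. Ovalbumin in PBS is a weak immunogen and clears quickly from the injection site. The implant releases it into tissue that has been reacting to a foreign body for three weeks.

Could that be enough to matter? A 250 mg coat is roughly 1% of a mouse's body weight. A solid piece is a poorer adjuvant than particles that cells can engulf, but it will still attract macrophages and shed acidic breakdown products exactly where the antigen emerges. Surgery also adds inflammation around the time of priming. If both groups received a strong adjuvant, these effects might be negligible. Here neither does, only one has the implant, and IgG1 in BALB/c mice responds readily to this kind of stimulus. The likely push is upward, although the large antigen dose could narrow the gap.

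My antigen-free controls cannot reveal this. Without ovalbumin they will stay at background whether or not PLGA is an adjuvant. Coding and reference plasma protect the measurement, but cannot separate the causes either.

I'll add a group with a blank implant and liquid ovalbumin on days 0 and 21, giving the second dose beside the implant. Comparing it with injections alone estimates the effect of the material and surgery. Comparing it with the loaded implant tests delayed delivery more fairly.

I expect both immunised groups to show a primary response, then a boost around weeks 4–5. Implant titres should be at least comparable and may well be higher, by an amount I can't predict. Without the extra group, neither a match nor an advantage can be credited to release timing alone.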